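Will more replicates rescue a small effect? That depends on why it is small. In a stained bacterial culture well, the film on the bottom may triple while the ring at the surface stays unchanged. If the film starts as a tenth of the signal, the total rises only by a fifth.

The smallness is produced by combining a responsive part with one that behaves otherwise, and any sample size calculated from the total inherits the distortion.

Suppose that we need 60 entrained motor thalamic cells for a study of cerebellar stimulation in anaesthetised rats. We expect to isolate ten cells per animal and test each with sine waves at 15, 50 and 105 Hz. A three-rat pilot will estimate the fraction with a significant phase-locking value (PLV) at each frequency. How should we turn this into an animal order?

The order depends on the responder fraction, which depends on a sum over each cell's spikes. Two groups of spikes within the cycle take the places of film and ring, with the difference that they can cancel completely. Extra replicates might expose a diluted effect, but they cannot recover a cancelled one. We would underestimate the yield and order too many rats.

Thalamic cells under cerebellar stimulation often prefer two phases about 180° apart, above all at the most effective frequencies, which include 105 Hz. Equal peaks bring PLV close to zero, and even a 2:1 split cuts it to a third.

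Score the pilot accordingly. Plot every cell's histogram at all three frequencies, calculate PLV with and without doubling the phases, and count a responder when the larger value passes 4.2/√N for N spikes. If that fraction is p at the chosen frequency, plan on 60/(10p) rats, with a margin for the pilot's uncertainty.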